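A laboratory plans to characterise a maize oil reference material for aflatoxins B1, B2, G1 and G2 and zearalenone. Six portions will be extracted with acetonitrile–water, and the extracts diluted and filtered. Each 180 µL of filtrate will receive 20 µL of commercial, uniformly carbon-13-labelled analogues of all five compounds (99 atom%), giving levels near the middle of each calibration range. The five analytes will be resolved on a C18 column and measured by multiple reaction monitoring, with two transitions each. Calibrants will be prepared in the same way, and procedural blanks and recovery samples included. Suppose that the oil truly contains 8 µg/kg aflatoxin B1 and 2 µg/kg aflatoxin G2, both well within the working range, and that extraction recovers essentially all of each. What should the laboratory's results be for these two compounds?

Isotope dilution should return the true contents, because each labelled analogue co-elutes with its analyte and corrects for matrix effects and injection variation.

Adding the standards after filtration leaves extraction losses uncorrected, but recovery here is essentially complete. Mass overlap might also seem a risk, since labelled B1 (m/z 330) lies beside native G2 (m/z 331). However, the two are separated on the column and monitored through different transitions. At 99 atom% enrichment, the labelling leaves negligible fully unlabelled material, and the calibrants receive the same addition.

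The straightforward expectation holds: the laboratory should find about 8 µg/kg aflatoxin B1 and 2 µg/kg aflatoxin G2, within normal analytical scatter.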